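Bayesian gene-flow tests are designed to establish whether species have interbred. For weak signals and one sequence per species, decisive support can come and go as species or other interbreeding events enter the model. Uncertain population sizes are one suspected reason.

Magnetic shielding calculations, used to classify molecular rings, have a comparable weakness. A standard method makes certain excited rings look more antiaromatic than a more elaborate method does, for unknown reasons, even when its spin check passes. Both procedures vouch for themselves without testing their own setup.

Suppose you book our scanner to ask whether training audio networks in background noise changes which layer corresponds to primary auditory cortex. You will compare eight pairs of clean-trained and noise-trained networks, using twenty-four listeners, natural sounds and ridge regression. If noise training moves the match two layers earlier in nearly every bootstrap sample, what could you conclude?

You could conclude that the regression match moves. Your metric is built into every sample, like the species set or the shielding method. Regression is free to ignore features that cortex lacks, while representational similarity analysis (RSA) is not. The bootstrap therefore overstates your grounds for saying that noise-trained networks reach a cortex-like stage sooner.

Chemists have a more elaborate method to turn to, but neither of these metrics is established as correct, and each can replicate across listeners while contradicting the other. We ask users to run both. Calculate relative depths, and set the correlation between metrics beside each metric's correlation between listener halves. Test the training effect separately under each. Quote a two-layer shift only if both find it. If they share only its direction, claim that, and if RSA shows no shift, label the result as specific to regression.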